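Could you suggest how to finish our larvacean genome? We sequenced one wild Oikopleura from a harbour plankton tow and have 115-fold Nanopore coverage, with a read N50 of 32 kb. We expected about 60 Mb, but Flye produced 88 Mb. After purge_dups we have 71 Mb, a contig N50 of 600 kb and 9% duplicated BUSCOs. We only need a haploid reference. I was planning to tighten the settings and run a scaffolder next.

Purging harder and scaffolding is customary, but it reuses contigs that broke where your animal's haplotypes diverged. I would rebuild them. Align your reads to the full 88 Mb with LAST and last-split, discard those assigned to flagged haplotigs, and give the remainder to Flye afresh. Repeat until purge_dups flags nothing, adjusting its cutoffs as filtered regions fall to half depth. Keep every version and polish whichever best balances N50 against BUSCO duplication without losing completeness, even an early one. The evidence is slim, so compare it with your 71 Mb assembly.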